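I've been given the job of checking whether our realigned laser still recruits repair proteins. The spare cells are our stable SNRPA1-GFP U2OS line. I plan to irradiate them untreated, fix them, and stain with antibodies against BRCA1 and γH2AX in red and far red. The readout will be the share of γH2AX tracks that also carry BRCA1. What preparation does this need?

This line would need an hour of DRB or spliceostatin A if I wanted to see SNRPA1-GFP accumulate, since that fusion otherwise makes little or no stripe. But my readout is antibody-stained BRCA1, which forms clear stripes in fixed U2OS cells without inhibitors. The green channel doesn't enter into it.

I'll irradiate in normal medium, fix at our usual time, and count the γH2AX tracks where BRCA1 stands above the surrounding nucleoplasm. If the stripes coincide as usual, I'll sign off the laser. Otherwise, I'll check the staining and alignment.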